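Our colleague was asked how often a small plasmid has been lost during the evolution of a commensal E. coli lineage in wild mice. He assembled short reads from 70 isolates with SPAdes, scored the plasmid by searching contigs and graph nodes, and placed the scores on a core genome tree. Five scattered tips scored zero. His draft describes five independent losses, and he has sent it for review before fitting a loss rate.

The draft could be counting software losses as evolutionary ones, inflating the rate with every false zero. SPAdes can remove a well-sequenced plasmid entirely, and contigs and graph nodes share that failure.

Before fitting anything, he should map each negative isolate's reads against its assembly plus the plasmid. A tip becomes positive if nearly the whole plasmid is covered, at a plasmid-to-chromosome depth ratio resembling confirmed carriers. Only tips with adequate reads and no plasmid-specific coverage should stay zero, and even those may reflect loss in the laboratory. Unclear tips stay unscored pending PCR.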